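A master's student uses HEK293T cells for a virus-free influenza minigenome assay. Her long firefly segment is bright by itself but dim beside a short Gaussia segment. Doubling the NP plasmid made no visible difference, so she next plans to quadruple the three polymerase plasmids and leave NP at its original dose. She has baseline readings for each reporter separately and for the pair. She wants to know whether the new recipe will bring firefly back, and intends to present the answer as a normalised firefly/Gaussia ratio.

A hasty report could announce recovery from a higher ratio even though firefly had become dimmer.

**1. Why should she reconsider leaving NP unchanged?**

NP that suffices at baseline may become inadequate once polymerase rises. Extra polymerase alone can lower expression, especially from the longer segment. NP shortage is a plausible but unproven explanation. Raising both together is the better starting point.

**2. Which wells does she need?**

She should compare baseline, extra NP, extra polymerase and all four plasmids scaled proportionally, at constant total DNA. Each condition needs replicated firefly-only, Gaussia-only and mixed wells. Within each, she calculates R = (F together / G together) / (F alone / G alone), where F is firefly and G is Gaussia. Values below one favour Gaussia.

**3. What would count as recovery?**

Raw firefly in mixed wells must exceed its baseline value. R can rise simply because firefly alone falls, so she must divide all four readings by their respective baselines and inspect them. Near background, R becomes unreliable. Her own pilot must establish the size of any gain.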